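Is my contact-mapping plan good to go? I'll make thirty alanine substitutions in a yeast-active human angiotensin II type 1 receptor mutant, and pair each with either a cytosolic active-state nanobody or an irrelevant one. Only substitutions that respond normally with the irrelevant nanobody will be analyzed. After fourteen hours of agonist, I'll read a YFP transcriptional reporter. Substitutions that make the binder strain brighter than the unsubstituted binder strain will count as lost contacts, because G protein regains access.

Best answer. The usual objection is that alanines may simply break the receptor, but your requirement for a normal control response covers that.

The weak point is the assumption that removing a competitor can only increase activity. A long-term binding partner may also be helping its target to fold or travel. Break that association and you withdraw the help along with the hindrance, so the total can fall.

Your nanobody may be sustaining much of the receptor at the yeast surface. A real contact substitution would then make cells dimmer, and your rule would miss exactly the residues you want.

Expect that reversal here. Active-state nanobodies can multiply this receptor's agonist-driven signal by two to more than ten without lifting the resting signal, probably because their chaperoning exceeds the cost of competing with G protein. It isn't universal, since an adenosine A2A receptor binder can abolish the response.

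Before building the panel, run agonist titrations on the starting receptor with both nanobodies. Subtract background and calculate binder-to-control ratios at zero and maximal agonist. Then score each substitution by how far its own maximal ratio moves toward one, from whichever side the starting receptor lies on. If the starting ratio is above one, look for lost enhancement. Confirm candidates with a direct binding assay, because a substitution that alters trafficking could also move the ratio.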